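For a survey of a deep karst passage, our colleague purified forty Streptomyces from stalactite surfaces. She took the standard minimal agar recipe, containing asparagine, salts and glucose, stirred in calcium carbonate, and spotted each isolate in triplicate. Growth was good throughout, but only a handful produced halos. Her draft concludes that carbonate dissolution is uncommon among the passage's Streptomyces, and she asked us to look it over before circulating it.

A halo forms when a colony changes the surrounding agar enough to dissolve the suspended carbonate, so it reflects what the organism does on that particular food. On dilute nutrient agar, glucose encourages halos, probably by providing acid to counter ammonia released from amino acids. On minimal agar it can prevent them, and nobody knows why. Since all her plates contained glucose, she may have missed the majority of her dissolvers. Healthy triplicates cannot rule this out.

We advised holding the draft and, above all, retesting without sugar. For each litre she should weigh out 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O and 0.01 g FeSO₄·7H₂O, with 10 g agar and 2 g CaCO₃. A matching batch should receive 5 g/l glucose, as the occasional isolate may depend on it. Incubator space permitting, she can also pour 1:100 nutrient agar carrying 2.5 g/l CaCO₃, both plain and with 2 g/l glucose. The plain nutrient version is the first to sacrifice.

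All forty isolates should go on each medium for four weeks at 28°C, accompanied by uninoculated dishes. Each spot then gets one score for growth and another for clearing. A quick glucose acidification assay will not do instead, because acid producers often leave carbonate agar cloudy.

Her revision should give the proportion clearing each medium and the proportion clearing any, with the second presented as a lower limit. It should identify asparagine as the nitrogen source, since growth on ammonium salts can itself acidify agar. Knowledge of this sugar effect rests on very limited sampling, so she should tally isolates positive only without glucose against those positive only with it to see which way her collection behaves.

Any that still lack halos should be described as showing no detectable dissolution on the listed media. The positives will demonstrate an ability in culture, leaving open whether they dissolve the stalactites themselves.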